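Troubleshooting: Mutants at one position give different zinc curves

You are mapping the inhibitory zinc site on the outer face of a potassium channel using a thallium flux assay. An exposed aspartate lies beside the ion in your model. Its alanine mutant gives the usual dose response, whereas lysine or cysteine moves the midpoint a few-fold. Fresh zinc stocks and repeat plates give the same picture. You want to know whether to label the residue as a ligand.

The usual response is to excuse alanine as compensation and cite the other mutants as confirmation. The flaw is that non-ligands can produce the same pattern. Lysine adds a charge that acts over distance, and cysteine may offer zinc a new contact. Compensation does happen, but it needs evidence of its own.

**Inspect the position.** Find this residue and its competitors in models of every available state. Note which domain holds each and whether water reaches it.

**Review the substitutions.** Include lysine for repulsion, cysteine for tighter geometric demands and glutamate for extra length. Lysine may escape into solvent and do little, while histidine's bulk may prevent trafficking. Set aside poorly active or poorly surface-expressed channels.

**Widen the titration.** Cover submicromolar through millimolar zinc. Put wild type and a channel lacking an essential ligand on the same plates, so that you can recognise low-affinity background.

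**Separate potency from extent.** Test a single-component fit against v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). In this expression, v/v0 is flux divided by zinc-free flux, f is the fraction inhibited at high affinity, and K1 and K2 are the high- and low-affinity IC50s. Give both K1 and f, which can rise together. Neither measures binding directly. If one component suffices, a match to background suggests a lost site, whereas much greater potency suggests complete inhibition through it.

**Challenge the model.** This is the main remedy. Mutate the competing residues and look for a zinc-bound structure, which outweighs a modelled loop even if it captures only one state. Leave zinc bonds unenforced in initial simulations, and do not equate stability with coordination.

**Withhold the label.** State that inhibition persists without the side chain and that the contact is in question. Silence across all substitutions would argue further for dropping it.

Support for this advice is limited and varies among labs, and it may not extend to buried or catalytic sites. Verify it by comparing your candidates' measured zinc distances with their mutant effects.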